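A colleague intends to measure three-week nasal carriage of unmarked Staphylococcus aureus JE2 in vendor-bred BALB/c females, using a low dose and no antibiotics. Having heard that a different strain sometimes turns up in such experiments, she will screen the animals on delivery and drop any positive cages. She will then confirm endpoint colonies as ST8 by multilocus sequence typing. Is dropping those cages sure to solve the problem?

The ST8 confirmation is the weak point, because these mice can yield a different ST8 strain with no detectable JE2. Dropping positive cages is worth trying, since residents probably block the inoculum, but it is no guarantee. Screens miss carriers, and contamination is also possible.

She should screen every shipment, house sham controls separately and spa type 14 random endpoint colonies per mouse against verified stock, inoculum, and baseline and control isolates. Shared types or unknown baselines need genome comparison. I would approve the plan once only matches absent from baseline and controls count as JE2.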